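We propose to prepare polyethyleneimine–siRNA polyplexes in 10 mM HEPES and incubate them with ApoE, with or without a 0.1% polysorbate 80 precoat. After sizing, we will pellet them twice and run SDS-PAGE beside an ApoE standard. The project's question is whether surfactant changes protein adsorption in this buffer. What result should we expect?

Reviewer's comment: Measuring a coating brings to mind the risk of treating an early sign as final success, when later steps may fail. Pepper embryos raised on sucrose, for instance, make respectable numbers of plantlets that often die in soil. Likewise, precoated polyplexes can look normal and carry more ApoE while hardly entering cells, which is why delivery work calls for direct coating.

That error requires a conclusion reaching beyond the measurement. Your question is adsorption in buffer, which the gel measures, and poor uptake could not change the answer. Keep the precoat, run the comparison as written, and expect a stronger ApoE band with polysorbate.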